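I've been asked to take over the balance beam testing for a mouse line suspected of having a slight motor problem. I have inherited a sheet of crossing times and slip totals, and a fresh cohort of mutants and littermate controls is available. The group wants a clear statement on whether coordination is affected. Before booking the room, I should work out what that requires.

Each number on that sheet arose from a mouse reaching the far end by whatever means it could. One that struggles to walk may crawl equally fast, and gripping could plausibly reduce slips too. The old times therefore tell me only about speed. Above all, I need to record how each crossing happens.

1. I'll pilot 12, 10, 8 and 6 mm beams with controls to confirm that they run from easy to hard. I need the whole range, since a difference might show only in the middle or at the narrow end.

2. After two training days, I'll film three trials per beam, widest first, with belly and hindlimbs in view.

3. Working blind from rules written beforehand, I'll label every trial. Belly clear with paws stepping on top means walking. Dragging or side-clasping means crawling. Falling, jumping or needing rescue means failure.

4. My main outcome will be walked trials over attempted trials, with failures left in. The mouse is my unit, so I'll ask whether each walked at least two of three, then run Fisher's exact test per diameter at 0.05/4 = 0.0125.

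5. I'll measure time and hindlimb slips over the central 70 cm and present both by style. Keeping only walks could discard my worst-affected animals.

6. I'll check body weight and wire hanging as alternative explanations. For confirmation, I'll use a horizontal ladder, examining short steps, interlimb coordination and irregular timing even if speed and missteps look normal. Irregularity is CV2, the mean of 2|b − a|/(a + b) for consecutive step times a and b.

The masking evidence rests on one line, and labs disagree, so I'll compare our own crawled and walked times on the same beam. A slower group average wouldn't settle that.

More crawling with similar times would support a concealed deficit. I'll write "no impairment detected" only if style, failures, slips and times all look alike on sufficiently demanding beams.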